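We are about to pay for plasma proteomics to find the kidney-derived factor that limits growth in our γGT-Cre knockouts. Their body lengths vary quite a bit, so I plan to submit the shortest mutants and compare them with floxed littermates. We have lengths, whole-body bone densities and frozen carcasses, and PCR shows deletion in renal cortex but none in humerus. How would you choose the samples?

Examine the backbones before choosing. γGT-Cre can recombine in spine while long bone is negative, so picking the shortest mice could select for vertebral defects unrelated to any circulating factor. Radiograph the carcasses for wedging and fusion, record curled tails by genotype, and run excision PCR on separately dissected spine from several animals. This activity is documented for only one floxed gene, so let your own samples decide. If the spine is positive or malformed, select on humerus length instead. If limbs are normal, reconsider the systemic hypothesis before paying.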